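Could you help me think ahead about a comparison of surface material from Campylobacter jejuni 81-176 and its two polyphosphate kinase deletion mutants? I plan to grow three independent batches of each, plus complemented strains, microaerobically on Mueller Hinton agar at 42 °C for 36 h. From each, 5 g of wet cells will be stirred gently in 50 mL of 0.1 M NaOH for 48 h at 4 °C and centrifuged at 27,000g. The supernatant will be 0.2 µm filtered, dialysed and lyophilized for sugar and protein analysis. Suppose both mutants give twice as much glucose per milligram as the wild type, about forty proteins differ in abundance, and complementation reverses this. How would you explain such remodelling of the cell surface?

Before explaining the differences, I would ask where the measured material comes from. Sugar and protein analyses respond to whatever dissolves and stays in the dialysis bag, so calling it surface material depends on the cells remaining intact.

In 0.1 M NaOH, at about pH 13, they will not. You are supplying 5 mmol of hydroxide to roughly 1 g of dry biomass, which might neutralise 1 to 2 mmol, leaving the pH above 12. That disrupts both membranes, hydrolyses lipid esters and dissolves proteins. Cold and gentle stirring cannot prevent this over 48 h. Centrifugation and filtration remove debris but pass dissolved cytoplasm. Because most cellular protein is internal, even modest lysis would rival a true surface extract, and here I expect extensive lysis.

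Now suppose the surface were completely unchanged. Losing polyphosphate kinases affects energy metabolism and stress responses, so forty proteins could easily differ inside the cell. Glucose per milligram could double because an internal glucose-containing component increased, or because less protein and other material was recovered. Complementation would reverse these changes too, since it ties them to the genes without locating them in the cell.

I would therefore read your result as a kinase-dependent change in the composition of an alkaline whole-cell extract, which would not establish surface remodelling. Check first whether NaOH is a slip for 0.1 M NaCl. Use a brief saline or neutral buffer extraction, compare viable counts before and after, and measure DNA and a cytoplasmic marker against a deliberate lysate for every strain, since the mutants may be more fragile. Express yields per cell as well as per milligram, and confirm candidates by labelling or protease shaving of intact cells. Differences that survive those checks would merit a surface explanation.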